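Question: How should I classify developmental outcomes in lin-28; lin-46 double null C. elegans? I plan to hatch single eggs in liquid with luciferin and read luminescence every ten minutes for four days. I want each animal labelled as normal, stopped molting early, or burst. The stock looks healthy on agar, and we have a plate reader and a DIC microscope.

Best answer: You would be assigning anatomical fates from a signal that has no anatomy in it. When two injuries produce similar signals, both tend to be filed under the familiar one.

Here the familiar one is vulval bursting, which raises luminescence. Your categories would put nearly any sharp rise there, inflating deaths and blaming the wrong tissue.

A steep rise that replaces an expected dip can instead mark failed shedding of the pharyngeal cuticle, although nobody knows why the light increases. Add that category. Flag rises that replace a dip separately from those following a completed one. Stop a run after the event, recover flagged animals and some with normal traces, and keep their well identities. Under DIC, look for old cuticle attached through the mouth plug, and for tissue extruded through the vulva. Use the animals from the wells, because this strain's normal appearance on agar hides the defect.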